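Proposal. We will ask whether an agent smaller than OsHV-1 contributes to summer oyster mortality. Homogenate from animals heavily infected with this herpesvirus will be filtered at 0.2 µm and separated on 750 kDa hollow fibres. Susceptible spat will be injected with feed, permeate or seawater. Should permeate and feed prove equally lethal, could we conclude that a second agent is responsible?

Review. Injection injury is the usual objection, but the seawater group accounts for it.

My concern is inferring that something is dispensable because an outcome survives its depletion. Outcomes often level off well below the available input. Badly impaired bacterial signalling enzymes, for instance, can still drive a full reporter response, making important residues seem irrelevant.

Here, a little herpesvirus could sustain full mortality, and you would credit an agent that need not exist.

Size notwithstanding, 750 kDa fibres can leak about 5% of OsHV-1, with infectious particles among it. This reduced dose can rival the feed in lethality, probably by saturating the assay. Please add a 500 kDa stage, the largest cutoff that the scant evidence supports for nonlethal permeate. Restore fractions to the starting volume and assess each by qPCR and injection. If lethal permeate still contains OsHV-1 DNA, refilter or lower the cutoff before proposing another agent.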